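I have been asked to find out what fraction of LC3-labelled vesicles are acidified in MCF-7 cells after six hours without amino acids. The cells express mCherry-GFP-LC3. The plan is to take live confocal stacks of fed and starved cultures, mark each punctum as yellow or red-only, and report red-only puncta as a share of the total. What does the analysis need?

I remember that whole-cell mCherry can drop nearly in step with GFP at this time point, flattening a cytometry ratio. Not every lab sees that, so for cytometry I would check both channels, fed and starved, with and without bafilomycin A1, before deciding whether to score them separately.

Here, though, I am classifying visible vesicles one at a time. Red only locates each punctum, and total red intensity never serves as a fixed reference. I will keep imaging settings constant and report red-only/(red-only + yellow) for each cell, as planned.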